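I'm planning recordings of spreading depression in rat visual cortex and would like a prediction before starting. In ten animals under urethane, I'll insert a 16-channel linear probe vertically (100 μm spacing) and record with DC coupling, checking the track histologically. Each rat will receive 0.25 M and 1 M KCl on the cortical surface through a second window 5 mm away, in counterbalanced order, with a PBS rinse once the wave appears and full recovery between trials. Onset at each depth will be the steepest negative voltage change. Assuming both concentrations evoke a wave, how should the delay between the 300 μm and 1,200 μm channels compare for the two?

The delay should be essentially the same for both concentrations. The 300 μm channel will probably lead the 1,200 μm channel by some seconds in each case, with a within-rat difference between concentrations near zero.

Spreading depression is a regenerative, largely all-or-none wave. Once it leaves the application site, it is sustained by potassium and glutamate released from the tissue it invades. The shape of its front at your probe therefore reflects local properties, including the greater susceptibility of the superficial layers.

Could the stronger solution reach the probe and alter that shape directly? At roughly 3 mm per minute, the wave arrives in under two minutes, during which potassium diffuses only about half a millimetre. Your separate window 5 mm away is well beyond that. Rinsing limits repeated waves, while full recovery and counterbalancing handle carryover between trials.

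The 1 M solution may trigger the wave sooner after application, but that advances onset at both depths equally and cancels when you subtract one from the other.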